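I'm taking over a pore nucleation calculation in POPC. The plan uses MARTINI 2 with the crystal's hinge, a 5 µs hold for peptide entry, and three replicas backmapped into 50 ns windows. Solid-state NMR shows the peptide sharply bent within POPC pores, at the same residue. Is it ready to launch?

I'd normally fret about slow peptide entry, but 5 µs is the recommended wait.

All the replicas share one assignment, though, so their agreement won't test it. Fusion assays hide something similar, with repeatable signals that change when the dyes switch vesicle populations.

The danger requires a shared choice that misrepresents the real state. If experiments indicated spanning helices, I'd assign a continuous helix, because a hinge can trap U shapes and quietly add tens of kJ/mol. Labs disagree on that effect, so it needs checking case by case.

Checking my case, I find that the NMR places the bend inside the pore itself. The hinge represents the state I want. I'll keep it, do the routine shape counts around backmapping, and launch as planned.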